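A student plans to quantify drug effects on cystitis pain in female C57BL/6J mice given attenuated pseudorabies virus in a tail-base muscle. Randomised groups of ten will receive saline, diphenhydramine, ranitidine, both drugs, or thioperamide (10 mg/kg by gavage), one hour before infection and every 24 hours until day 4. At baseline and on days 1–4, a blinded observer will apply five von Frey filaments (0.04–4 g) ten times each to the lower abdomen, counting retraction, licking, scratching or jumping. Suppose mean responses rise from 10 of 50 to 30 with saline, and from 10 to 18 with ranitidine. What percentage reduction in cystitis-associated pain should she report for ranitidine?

Let's start with what we are counting. The mice respond 10 times out of 50 before infection, so the cystitis-associated part is the rise above that. Saline animals gain 20 responses and ranitidine animals gain 8. Before we credit the difference to pain relief, we should ask what else the treatments and handling do.

Could the drug simply make mice drowsy or less sensitive to touch? That is a fair concern for diphenhydramine, which enters the brain and has local anaesthetic activity. Ranitidine, however, is a polar H2 antagonist with poor brain penetration and little sedative action. To explain a fall from 30 to 18, it would have to suppress responding generally by 40%, which is implausible at 10 mg/kg orally. Hind-paw testing would offer a useful check, especially in the diphenhydramine groups, but we have no reason to discount the ranitidine figure.

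Next we have the virus, which can provoke itching, and we are counting licks and scratches. Severe itch is chiefly a feature of virulent strains, though, while this strain is attenuated and we are scoring evoked responses away from the injection site. Tail-base inoculation produces neurogenic bladder inflammation, so referred abdominal sensitivity is a reasonable readout. Gavage, the vehicle and repeated filament contact could also shift responsiveness, but both groups receive them equally, and nothing suggests a differential effect approaching 12 responses.

So we calculate (20 − 8)/20, and she should report a 60% reduction in cystitis-associated pelvic hypersensitivity, measured as the increase over baseline relative to saline, stating the day assessed. Comparing the raw totals gives 40%, but that includes the normal responses to touch that were present before any cystitis.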